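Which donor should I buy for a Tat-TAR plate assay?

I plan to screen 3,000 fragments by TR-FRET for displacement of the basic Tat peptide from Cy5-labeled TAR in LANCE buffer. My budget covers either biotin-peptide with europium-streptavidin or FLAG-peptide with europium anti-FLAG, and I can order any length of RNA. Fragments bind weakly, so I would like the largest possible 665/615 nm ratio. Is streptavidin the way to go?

Buy FLAG-peptide, europium anti-FLAG and the stabilized 31-nucleotide Cy5 hairpin. You get less signal, but inhibitors suppress it. Streptavidin on either partner stays bright even with TAR's binding bulge deleted, and so does full-length TAR.

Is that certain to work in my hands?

No. It works for this pair in this buffer, but verify your own reagents. Identically labeled binding-site mutants should lose much of the signal, though bulgeless TAR retains some. Excess unlabeled wild type should compete, and unlabeled mutants should not. If all three hold, optimize. Otherwise, change the detection or RNA and retest before screening fragments.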